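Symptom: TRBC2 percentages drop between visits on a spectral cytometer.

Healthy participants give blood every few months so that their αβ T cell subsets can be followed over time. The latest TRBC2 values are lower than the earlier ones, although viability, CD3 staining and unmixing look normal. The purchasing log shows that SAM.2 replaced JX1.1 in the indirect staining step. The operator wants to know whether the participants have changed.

Suspect the antibody first. SAM.2 can miss dim TRBC2+ cells, and normalizing to single positives cannot restore them. Findings differ across laboratories, so compare both clones on one sample, each alongside anti-TRBC1. Accept a pairing that gives two distinct clusters and at most a few percent double negatives, then divide TRBC2+ cells by all αβ T cells.

Reserve the TRBC1-negative fraction as a backup for healthy cells showing two clean peaks. Patient specimens need both stains, because tumors may display neither chain and TRBC1 alone can yield misleading dim populations even in benign samples.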